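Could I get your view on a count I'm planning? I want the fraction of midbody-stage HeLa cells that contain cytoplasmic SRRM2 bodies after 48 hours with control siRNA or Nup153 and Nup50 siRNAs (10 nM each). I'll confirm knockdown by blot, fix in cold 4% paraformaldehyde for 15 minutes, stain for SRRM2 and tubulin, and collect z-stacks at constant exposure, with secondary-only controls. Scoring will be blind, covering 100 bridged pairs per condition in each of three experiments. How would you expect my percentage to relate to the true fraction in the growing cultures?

Let's ask what could change between the growing culture and our coverslip. Cold can depolymerize microtubules, and fixation can alter condensates. However, midbody bundles are unusually cold-stable, and SRRM2 assemblies generally survive formaldehyde well. We would have to erase every visible body in a cell, or create some in a negative cell, to change its score. That should mainly affect borderline cases.

We could also wash away rounded, newly divided pairs, which often still carry SRRM2 granules from mitosis. That loss needn't cancel between conditions, because knockdown should increase the share of older, flatter pairs. But most bridged HeLa cells are attached. As a rough illustration, selectively losing a tenth of the positive pairs would only turn 50% into 47%.

Those ordinary mitotic granules will also make some controls positive. They are real cytoplasmic SRRM2 bodies, so they belong in the fraction as we have defined it.

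We should therefore expect the percentage to approximate the true fraction at 48 hours, perhaps slightly low through missed faint bodies or lost pairs. That bias is probably within our sampling uncertainty, which is roughly six percentage points for 300 pairs, before variation between experiments. We can proceed, washing gently and applying one consistent rule for calling a pair positive.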